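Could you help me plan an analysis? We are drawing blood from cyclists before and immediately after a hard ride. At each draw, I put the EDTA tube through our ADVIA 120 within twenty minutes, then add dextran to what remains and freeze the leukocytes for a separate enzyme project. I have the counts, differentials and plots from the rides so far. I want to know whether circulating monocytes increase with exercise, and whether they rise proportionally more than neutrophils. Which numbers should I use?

A hasty verdict would throw out good differentials because your protocol mentions both dextran and an ADVIA. That pairing causes trouble when the cells are analysed after isolation. Neutrophils give up myeloperoxidase during separation, stain less strongly and are partly scored as monocytes. You take your readings on fresh blood before the dextran goes in, so the separation cannot have affected them. Use the automated results in the ordinary way.

1. Check that each day's controls passed, and review flags, clots and unusual plots under your normal rules. Make a blood film wherever those rules call for one. There is no reason to add cytospins or flow cytometry for every sample.

2. Export the absolute monocyte and neutrophil counts. If your file holds only percentages, multiply the total white count by each percentage and divide by 100. Absolute counts matter because the monocyte percentage can fall while their number rises, if other cells rise faster.

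3. Pair the two draws for each cyclist. Subtract the resting monocyte count from the post-ride count, and report the mean change with its confidence interval. Treat the cyclist as the unit of analysis if anyone rides more than once.

4. For your second question, calculate the after-to-before ratio for each cell type. Subtract the logarithm of the neutrophil ratio from that of the monocyte ratio within each person. Average these differences and give a confidence interval. A positive value means a greater proportional rise in monocytes.

5. Keep posture, sampling time and the delay before analysis consistent on the remaining rides. Hard exercise can reduce plasma volume, so say whether your concentrations were adjusted for that.

In the write-up, describe these as automated counts on fresh whole blood. They measure the circulating cells you are asking about, and they need no adjustment for what later happened to the tube.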